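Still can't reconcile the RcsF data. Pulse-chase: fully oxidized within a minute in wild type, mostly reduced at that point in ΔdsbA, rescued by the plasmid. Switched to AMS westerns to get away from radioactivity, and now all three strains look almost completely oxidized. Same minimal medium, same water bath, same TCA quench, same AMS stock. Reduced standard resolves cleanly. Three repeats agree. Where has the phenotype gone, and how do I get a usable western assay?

The phenotype is almost certainly still there, but the two assays look at molecules of different ages. The pulse-chase follows RcsF made in the last minute, whereas the western sees a pool accumulated over generations. Slow DsbA-independent oxidation, probably driven by air, is enough to erase the difference. For illustration, with a five-minute oxidation half-time and a sixty-minute doubling time, about 87% would be reduced after one minute, but only about 8% at steady state.

Selective degradation of reduced RcsF could also contribute, leaving only oxidized survivors to blot. Compare total RcsF between strains on your existing westerns, and look at any later chase points, or run one last chase out to 40 minutes. Conversion to the oxidized band with counts conserved means slow oxidation, while loss of counts means degradation.

To get a usable western, first try limiting oxygen to slow that background oxidation. Inoculate all three strains thinly into glucose minimal medium in completely filled, sealed screw-cap tubes, beside an aerated set. Harvest while they are still growing, quenching immediately on opening. Look for reduced RcsF in the mutant alone. RcsF may not respond as OmpA does, so blot OmpA too, to check that the conditions worked.

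If that fails, or you need the result in air, restrict the western to newly made protein. Put tagged RcsF, with its lipoprotein signal intact and the tag at the C terminus, under a tight inducible promoter compatible with your complementing plasmid. Arabinose works if the medium is free of glucose. Induce at mid-log and sample directly into 10% TCA at 0, 2, 4, 8 and 15 minutes, then label with AMS as usual. Use the earliest point with a quantifiable band, where the mutant should be substantially reduced and the other two strains oxidized. The uninduced lane needs to be essentially blank, because leaky expression builds up the same old, oxidized pool. Keep expression modest, too, since excess RcsF activates Rcs signaling.

If you want a rate, induce for about three minutes, stop translation with chloramphenicol at 200 µg/mL (or spectinomycin if your plasmids confer chloramphenicol resistance) and follow the reduced band over time.

Should the early signal prove too weak, immunoprecipitate from more culture after AMS labeling. Failing that, use motility or alkaline phosphatase activity for routine DsbA comparisons and reserve the pulse-chase for the key RcsF measurements.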